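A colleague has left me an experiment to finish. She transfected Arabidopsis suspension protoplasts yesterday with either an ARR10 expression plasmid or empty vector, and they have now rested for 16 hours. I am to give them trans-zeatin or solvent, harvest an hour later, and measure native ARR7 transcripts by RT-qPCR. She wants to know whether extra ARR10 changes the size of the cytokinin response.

Sixteen hours made me pause, because that long a rest can spoil a promoter-luciferase assay in these cells. Enzyme produced from the plasmid before treatment probably piles up until the induced portion hardly shows. If I were measuring light, I would start again, supplying luciferin at about 6 hours and zeatin an hour afterward.

But her readout is RNA from an endogenous gene. No reporter protein contributes to that measurement, and native cytokinin targets still respond well after a night's rest. Yesterday's cells are fine to use.

I'll divide each transfection between zeatin and solvent, stagger the additions so that every tube gets the same hour, and freeze the pellets. After RNA extraction and DNase treatment, I'll run ARR7 alongside our validated reference genes, including controls without reverse transcriptase. Provided the primer efficiencies are close to 100%, I'll calculate induction as 2^(−ΔΔCt) against each transfection's own solvent sample. Comparing ARR10 with empty vector across independent transfections will answer her question, and I'll send her the untreated levels too.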